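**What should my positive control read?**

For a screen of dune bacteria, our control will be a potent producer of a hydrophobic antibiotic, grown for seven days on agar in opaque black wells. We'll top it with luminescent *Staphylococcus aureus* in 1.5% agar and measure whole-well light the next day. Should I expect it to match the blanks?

**Best answer**

People usually worry about light from neighbouring wells, but your black plates largely prevent that.

More important is that your targets are embedded. When a treatment penetrates incompletely, its effect is underestimated. Coarse cellulose can yield too little glucose on analysis, for instance, probably because acid is slow to soak into its packed interior.

Here the unreached part is the outside of the overlay. The antibiotic probably diffuses too poorly to get there, and a shining rim can remain. Your control may therefore read far above the blanks, and similar producers among your isolates would be missed.

Put the reporter in broth, using 100 µL per well at 5 × 10^5 CFU/mL, and read after 24 to 48 hours at 30°C. The control should then fall to background, meaning at most the blank mean plus four standard deviations. Hold your isolates to that limit too, because a looser one mostly admits fast-growing competitors.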